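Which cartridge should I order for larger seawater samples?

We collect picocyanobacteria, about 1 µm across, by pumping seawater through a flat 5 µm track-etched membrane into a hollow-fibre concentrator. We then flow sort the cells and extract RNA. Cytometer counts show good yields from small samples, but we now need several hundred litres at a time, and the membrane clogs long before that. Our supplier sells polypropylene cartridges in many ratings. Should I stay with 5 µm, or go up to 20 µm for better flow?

Best answer: Go coarser than either. Start with 35 µm pleated polypropylene, and measure cell recovery before placing a large order.

A rating tells you which large particles a filter stops. It makes no promise that small ones get through. Your membrane is a thin sheet with discrete holes, whereas these cartridges are mats of fibres that catch small cells within their thickness. Even at 20 µm, pleated or not, you can lose a third to nearly half of your cells. At 35 µm, a pleated cartridge can pass about as many as your membrane does.

Here is how to choose.

1. Dilute a culture in seawater medium, record the volume and count it by flow cytometry.
2. Pump it through the complete rig at working flow. Do replicate runs for each candidate and for your usual membrane.
3. Count each concentrate and measure its volume. Recovery is (recovered concentration × recovered volume) / (input concentration × input volume).
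4. Divide each cartridge's recovery by the membrane's, which separates cartridge losses from concentrator losses. Accept a ratio near one, and try a coarser rating if it is clearly lower.
5. Repeat with natural water at full volume, because accumulated material may change retention.

Do not skip the check. The evidence for 35 µm is narrow and does not cover woven screens, larger cells or cells attached to particles. More unwanted plankton will also get through, so your purity must come from the sorter.

For RNA, put a bubble trap ahead of a 0.2 µm hollow-fibre unit and flash-freeze the concentrate within about 20 minutes of starting. Compare it with an unprocessed control, since handling can lower photosynthesis and nitrogen transcripts and raise chaperone transcripts. Sorting quickly into tubes chilled with dry ice should add little further change.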